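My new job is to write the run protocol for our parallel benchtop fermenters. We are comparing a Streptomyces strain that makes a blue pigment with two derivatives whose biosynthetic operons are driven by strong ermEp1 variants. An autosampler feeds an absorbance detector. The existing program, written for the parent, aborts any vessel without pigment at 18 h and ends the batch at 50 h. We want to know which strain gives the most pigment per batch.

Both cutoffs assume that the derivatives keep the parent's schedule. Yet a strong promoter need not be an early one. With these replacements, product can appear around half a day later and keep accumulating for days. The program could abort a healthy vessel or drain it well before its peak.

I will disable the abort rule and run three vessels per strain for at least 96 h, extending any run that is still gaining pigment. I need pigment and dry biomass every 12 h, plus samples at 16, 20 and 28 h. For each strain I will report the interval in which pigment first appears, the maximum titer and the time taken to reach it. Those values will define its cutoffs.

To understand any differences, I will follow RNA from each operon over the run. When expression starts and stops, how high it gets and how the operons compare are separate questions.

The expected lag rests on very few strains, and our vessels may behave differently. I will allow for it and measure it.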